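Dear student,

When several tests pass through the same fallible step, they can be unanimous and still be wrong.

Consider naming freshwater bacteria from ribosomal sequences. Close relatives differ at few positions, so small errors in the reference alignment can put a sequence in the wrong genus. Resampling the data or changing the tree algorithm only reuses those errors. The sequences have to be realigned.

Or consider milling a delicate drug with a cyclodextrin carrier. Much of it can be lost, probably through heat and shear, while melting, diffraction and infrared measurements all suggest a good product. None establishes chemical integrity, which takes an assay of intact drug. In both cases, reassurance accumulates while the decisive assumption goes untested. Now to your plan.

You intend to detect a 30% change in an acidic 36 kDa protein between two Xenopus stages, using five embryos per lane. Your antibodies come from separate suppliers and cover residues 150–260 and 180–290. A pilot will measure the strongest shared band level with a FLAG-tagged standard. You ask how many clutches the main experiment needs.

Your antibodies depend on a common stretch of protein, much as those trees depend on one alignment, and they may share an off-target. Matching the standard resembles the milled powder's encouraging spectrum, since it can occur without the right molecule being there. I cannot say that this will happen in frogs, but if it does, your pilot will estimate another protein's variance, and further clutches will only measure that protein more precisely.

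Tags can slow migration beyond their added mass, so your target may be a weaker band beneath the one you intend to measure. Before fixing numbers, inject embryos with untagged mRNA for a position reference and obtain an N-terminal antibody. Test each candidate with all three antibodies in equally loaded control and verifiably depleted embryos. Find the band that fades with all three and matches the untagged product, then calculate the number of clutches from that band's variation.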